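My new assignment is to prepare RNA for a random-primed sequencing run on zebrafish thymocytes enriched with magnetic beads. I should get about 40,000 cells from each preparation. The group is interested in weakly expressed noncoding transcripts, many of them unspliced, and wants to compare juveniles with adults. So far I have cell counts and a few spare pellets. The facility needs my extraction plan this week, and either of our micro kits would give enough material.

Small RNA preparations can retain genomic DNA even after DNase, and a multicopy repeat reveals it at levels where an ordinary gene stays blank. That matters to me because DNA-derived reads could resemble unspliced transcripts.

My instinct was to pick RNAqueous Micro for its included enzyme. However, that treatment leaves DNA behind, and some can withstand a second round. The gDNA Eliminator column in RNeasy Plus Micro takes out nearly everything unaided at low input, so I will choose that.

The ranking is only lightly established, and not for thymocytes. I will therefore extract about five pellets with the column and five without, then give half of every eluate a heat-labile double-strand-specific DNase treatment. From each, 2 ng goes straight into qPCR without reverse transcription, for a repeat and for a reference gene that amplifies from DNA. No-template wells will show background.

For either target, 2^(Cq untreated − Cq treated) approximates the surviving fraction. If I see just a weak repeat signal, the extra enzyme is optional. If the gene comes up too, I will digest and retest before submitting anything.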